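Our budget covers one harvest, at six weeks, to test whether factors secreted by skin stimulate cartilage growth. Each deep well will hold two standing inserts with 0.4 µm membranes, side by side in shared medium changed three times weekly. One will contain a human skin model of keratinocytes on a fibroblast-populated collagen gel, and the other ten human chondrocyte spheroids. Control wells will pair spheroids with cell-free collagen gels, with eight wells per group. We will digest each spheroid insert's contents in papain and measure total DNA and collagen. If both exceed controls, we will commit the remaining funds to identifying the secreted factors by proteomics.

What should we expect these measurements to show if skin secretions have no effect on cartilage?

Without any skin signal, the two groups should match only if the skin model changes nothing else in the spheroid insert. It does consume glucose and release lactate between feeds, but deep wells soften that, and depletion would most likely lower DNA and collagen. That could hide a benefit, but is unlikely to trigger your proteomics spending.

Dissolved collagen could also cross the membranes. However, both groups contain gels, feeding removes soluble material repeatedly, and imported collagen would not raise DNA, so this alone would not meet your criterion.

Stray fibroblasts would raise both. Their nuclei cannot squeeze through intact 0.4 µm pores, but a membrane defect, liquid bridging the rims or a droplet carried during roughly eighteen medium changes could let a few across. Those cells would find a surface to grow on. If just fifty arrived early and doubled every three days, thirty days would give ten doublings, or about fifty thousand cells, all capable of making collagen. Chondrocytes in spheroids usually divide slowly, so depending on spheroid size, that could be a substantial addition. Digesting the insert's contents would count it all as cartilage and destroy the visible evidence. Replication would not remove this bias, because only the skin wells contain fibroblasts, and a single harvest would not reveal its onset.

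So with no secreted effect, I think equal or somewhat lower values are most likely, but there is a real risk that both DNA and collagen will exceed controls through fibroblast colonization. I cannot say how often cells would cross, though I am confident these two totals could not expose it. Add several wells pairing skin with a spheroid-free insert, handled and digested identically, and reserve a few spheroids per well for sections stained for collagens I and II, looking for a fibrous coat absent from controls. Fund the proteomics only if the empty inserts stay near background and the extra tissue is cartilage.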